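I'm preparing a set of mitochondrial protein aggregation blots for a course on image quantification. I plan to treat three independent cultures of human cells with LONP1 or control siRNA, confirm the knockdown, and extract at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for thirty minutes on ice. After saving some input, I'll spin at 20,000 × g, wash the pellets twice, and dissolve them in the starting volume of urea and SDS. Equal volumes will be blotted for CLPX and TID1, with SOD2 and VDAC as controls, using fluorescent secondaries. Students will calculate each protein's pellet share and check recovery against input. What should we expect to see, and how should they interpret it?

You will probably see a larger pellet share of CLPX and TID1 after LONP1 knockdown, since LONP1 both clears damaged matrix proteins and helps keep others soluble. I am more confident of the direction than the size, which will depend on the depth and duration of depletion. SOD2 should remain mostly soluble. VDAC should be largely extracted, though some may resist cold Triton in both groups.

For that shift to appear, aggregates must survive extraction, sediment, and redissolve. Cold Triton is mild, your spin should collect large aggregates, and urea with SDS should dissolve them. Small assemblies may stay in the supernatant, so an unchanged share would not exclude misfolding. Material lost in washing or left undissolved would appear as a shortfall against input.

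Incomplete lysis could mimic aggregation, but 1% Triton is ample at 2 mg/mL, and intact mitochondria would carry SOD2 and VDAC into the pellet too. Nuclear material will sediment and might trap soluble protein, which the washes and SOD2 also address. Knockdown may raise the total amount of either target, darkening its pellet band without changing its solubility, but calculating a share accounts for that. Because you restore the starting volume, equal loads represent equal amounts of extract and need no further scaling.

Run it as planned. Have students use background-subtracted, unsaturated bands to divide pellet by pellet plus supernatant, then compare that sum with input, treating TID1's bands consistently across lanes. They should compare knockdown with control within each of the three cultures. A consistent rise for CLPX and TID1, with steady controls and recovery near input, means reduced detergent solubility consistent with aggregation. If both controls rise too, they should suspect extraction or broader mitochondrial damage before claiming a selective effect.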